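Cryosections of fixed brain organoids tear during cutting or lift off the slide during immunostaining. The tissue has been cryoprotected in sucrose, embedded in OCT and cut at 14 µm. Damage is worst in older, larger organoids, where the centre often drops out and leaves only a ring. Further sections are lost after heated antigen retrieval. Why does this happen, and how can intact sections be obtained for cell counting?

Large organoids usually develop a fragile necrotic core, and incomplete sucrose infiltration weakens it further. Heat then lifts poorly attached sections.

1. Fix large organoids in 4% paraformaldehyde overnight at 4°C, then leave in 30% sucrose for a day beyond sinking.
2. Embed in 7.5% gelatin with 10% sucrose for better support, and freeze in chilled isopentane.
3. Cut at 20 µm, around −20°C, onto fresh charged slides, and dry for two hours.
4. Skip retrieval where antibodies allow, or try citrate at 70 to 80°C for 30 minutes.

Check an unheated section with DAPI. Fragmented central nuclei indicate death in culture, which needs earlier harvesting or sliced cultures to prevent. Meanwhile, count the viable rim at a consistent depth, excluding the core by the same rule in every group.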